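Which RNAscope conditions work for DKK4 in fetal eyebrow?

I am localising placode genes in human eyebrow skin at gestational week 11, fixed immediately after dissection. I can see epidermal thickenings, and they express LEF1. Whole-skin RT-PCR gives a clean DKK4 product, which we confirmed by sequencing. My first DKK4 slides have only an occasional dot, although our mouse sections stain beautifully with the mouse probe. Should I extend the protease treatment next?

Test your human probe on skin in which you have deliberately induced DKK4. Set fresh fetal explants on filters over DMEM with 5% fetal bovine serum, add 250 ng/mL WNT3A and 500 ng/mL RSPO2, and incubate at 37°C for around 20 hours. Run a vehicle control too.

Your slides may already be right. Native human placodes generally show no DKK4 above background despite expressing WNT targets such as LEF1, and nobody knows why. Sequencing your band confirms its identity but says nothing about abundance.

Next, confirm that the thickenings are placodes with EDAR, FGF20 or SHH on adjacent sections, which also checks RNA preservation. Then present four DKK4 panels together. You should see strong signal in mouse, none in uncultured eyebrow, a little after vehicle culture and much more after stimulation.

Given that pattern, leave the protease alone and report DKK4 as below detection. Should stimulation yield nothing, check both probe and treatment before interpreting anything. The supporting literature is slim, and trace or brief expression remains possible.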